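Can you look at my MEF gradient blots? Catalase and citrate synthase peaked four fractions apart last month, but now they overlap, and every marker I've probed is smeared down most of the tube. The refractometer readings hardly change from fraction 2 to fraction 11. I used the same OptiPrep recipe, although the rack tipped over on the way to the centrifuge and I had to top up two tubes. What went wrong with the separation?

Most likely the gradient mixed when the rack tipped. Nearly constant refractometer readings from fractions 2 to 11 mean there was almost no density gradient to separate on, which explains both the overlap and the smearing of every marker. Topping up would have disturbed those two tubes further.

If tubes that stayed upright were also flat, suspect the solutions instead, such as a dilution error, an unmixed OptiPrep bottle or a gradient maker that wasn't mixing properly. Reading your leftover light and heavy solutions will tell you in minutes. Check that the refractometer gives 1.333 for water while you're there.

I wouldn't interpret these blots. For the repeat, keep last month's recipe and spin, invert the OptiPrep before diluting, and check each solution before pouring. Pour a spare gradient, load the samples beside the centrifuge, and balance with homogenisation buffer added gently down the wall. Use slow acceleration and little or no brake, and replace any tube that gets knocked over.

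Read the fractions before running gels. You want a steady change in refractive index matching last month's, with catalase peaking on the dense side of citrate synthase. If the slope is back but the markers still smear, use fewer homogenisation strokes and resuspend more gently, since broken organelles leak both enzymes and clumps drag them together.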